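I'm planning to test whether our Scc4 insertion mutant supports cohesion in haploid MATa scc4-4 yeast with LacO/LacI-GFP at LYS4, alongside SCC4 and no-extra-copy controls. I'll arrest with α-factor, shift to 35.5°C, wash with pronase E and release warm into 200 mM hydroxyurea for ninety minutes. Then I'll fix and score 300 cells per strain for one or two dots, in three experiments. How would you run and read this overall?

What does a GFP dot actually report? It marks a LacO array, and I see two only when that array has replicated and the sisters have moved apart. One dot can therefore mean either cohered sisters or a locus that has not been copied.

That makes me ask where these cells will be at fixation. Heat or incomplete α-factor removal could delay some strains, although pronase and ninety minutes should let most leave G1. The much larger problem is the 200 mM hydroxyurea. It depletes dNTPs and holds cells in early S phase, with forks typically within roughly 5 to 10 kb of early origins and late origins suppressed. LYS4 lies far out on the arm of chromosome IV, and I would expect its array to remain unreplicated in most cells. The cells will still bud, so they could look convincingly arrested after replication.

If the mutant had no cohesion activity at all, I would thus still see mostly one dot. The same goes for the no-extra-copy control. All three strains should give similarly low two-dot counts, and that would say nothing about rescue.

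I would replace hydroxyurea with nocodazole at about 15 µg/ml. Keep the α-factor arrest, the shift before release and the warm pronase washes, then hold at 35.5°C for roughly two to two and a half hours. Confirm 2C DNA by flow cytometry in every strain, and score large-budded cells with a single nuclear mass. As rough expectations, SCC4 should give 5 to 15% two-dot cells and the no-extra-copy strain several times more. Once those controls separate, a mutant resembling SCC4 supports cohesion, one resembling the no-extra-copy strain does not, and an intermediate value indicates partial function.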